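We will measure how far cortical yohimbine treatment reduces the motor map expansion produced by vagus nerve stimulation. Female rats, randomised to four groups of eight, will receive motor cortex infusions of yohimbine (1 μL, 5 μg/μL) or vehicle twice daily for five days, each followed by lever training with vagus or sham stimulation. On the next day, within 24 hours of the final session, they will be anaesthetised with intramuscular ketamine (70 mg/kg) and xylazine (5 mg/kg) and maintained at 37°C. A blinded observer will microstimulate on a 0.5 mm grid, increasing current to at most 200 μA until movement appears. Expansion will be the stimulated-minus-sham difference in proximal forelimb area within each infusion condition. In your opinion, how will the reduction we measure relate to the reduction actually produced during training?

The obvious reading is that expansion in vehicle rats minus expansion in yohimbine rats estimates the reduction produced during training. Map changes of this kind outlast the sessions by days or more, so next-day mapping should capture them, and all groups share the same delay.

What could undo this is the anaesthetic. Xylazine is an α2 agonist, and yohimbine is used to reverse it. If enough remained at mapping, treated rats might be more lightly anaesthetised or have different cortical thresholds, changing how many sites produce movement independently of any plasticity.

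The amounts and timing argue against that. Each infusion is 5 μg, or roughly 0.02 mg/kg in a 250 g rat, whereas reversal takes something like 1 to 2 mg/kg. All ten infusions together amount to only about 0.2 mg/kg, even with no elimination. The concentration near the cannula is initially high, but yohimbine is a small, lipophilic, reversibly binding molecule, and it has overnight to diffuse away and enter the circulation.

The design gives further protection. Any lingering drug, or receptor adaptation after five days of dosing, would be shared by stimulated and sham yohimbine rats, so a common shift in area drops out on subtraction. To bias the result, it would have to conceal or exaggerate the newly acquired territory in particular, or substantially rescale the whole map. A modest change in excitability is unlikely to do either, because current is raised at each site until movement appears. It would mainly change the threshold recorded, with little effect on which body part is assigned to that site.

The obvious reading therefore holds. The measured reduction should approximate the one produced during training, with no appreciable bias expected in either direction, within the precision allowed by eight rats per group and a 0.5 mm grid. Report it as the stimulation-by-infusion interaction with its confidence interval.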